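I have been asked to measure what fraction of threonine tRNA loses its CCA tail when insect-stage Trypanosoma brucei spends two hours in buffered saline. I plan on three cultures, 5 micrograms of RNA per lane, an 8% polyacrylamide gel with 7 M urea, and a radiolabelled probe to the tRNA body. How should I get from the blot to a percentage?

My probe will light up both forms, so I need some other way to say which is which. The tempting one is position, but I would be ranking two tightly folding molecules that differ in length by only about 4%.

Length is only one influence on movement through a gel. Stable hairpins can survive a denaturant, and when lengths are nearly equal, a difference in shape could decide the order.

That reasoning can't give me the direction, but for this tRNA on this gel it is known. The tailless form runs slightly above the intact one, despite being three nucleotides shorter. Folding may be why, though that isn't established. If I called the lower band trimmed, I would report the intact fraction as the damaged one.

So I will identify the bands by their 3′ ends. I'll deacylate a portion of the RNA and ligate an adapter, using a splint that requires the complete tail. Only intact tRNA should shift, which here should be the lower band. I'll also run fed, starved and refed samples side by side, and count sequencing reads with complete, partial and missing tails. The upper band and the tailless reads should rise together on starvation and fall on refeeding. Once all three checks agree, I'll divide the trimmed signal by the sum of trimmed and intact signals.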